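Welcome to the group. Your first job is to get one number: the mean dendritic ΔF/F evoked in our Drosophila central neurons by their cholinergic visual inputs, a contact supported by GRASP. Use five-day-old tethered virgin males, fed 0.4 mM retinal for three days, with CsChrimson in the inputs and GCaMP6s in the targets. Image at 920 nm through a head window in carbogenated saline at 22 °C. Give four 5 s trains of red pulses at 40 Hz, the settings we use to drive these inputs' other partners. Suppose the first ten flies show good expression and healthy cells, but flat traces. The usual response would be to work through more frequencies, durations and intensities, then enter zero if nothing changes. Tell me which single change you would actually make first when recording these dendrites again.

Inadequate stimulation is the explanation a parameter sweep would test, but these settings already drive the inputs' other partners. With retinal supplied and expression good, the inputs are probably firing, and five seconds at 40 Hz allows ample time for GCaMP6s to respond. Unintended CsChrimson activation by the 920 nm beam could raise the baseline, but this is a standard pairing and nothing stated points to saturation. Healthy cells in ten flies also argue against occasional bad dissections, while imaging the dendrites already avoids signal loss on the way to the soma.

The contact could be nonfunctional, since GRASP supports proximity without establishing synaptic strength. However, a flat calcium trace reports the net effect of everything the stimulus recruits. Driving a population of visual neurons also drives its other partners, which may include inhibitory cells converging on these dendrites. Such feedforward inhibition, or tonic inhibition in a tethered male, could shunt a real cholinergic input enough to prevent detectable calcium entry. This remains a hypothesis, but it exposes a weakness in the sweep, because stronger stimulation could increase excitation and inhibition together and still return zero.

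In flies, fast inhibition runs largely through GABA-gated and glutamate-gated chloride channels. Picrotoxin blocks the former and, at higher concentrations, reduces the latter, and the head window makes it easy to apply. That tests more than another round of light settings would.

The first change should be to add picrotoxin to the saline, at a typical concentration of about 100 µM, and record the same dendrites before and after with the stimulus unchanged. Confidence is fairly high that this is the most informative step, and only moderate that a response will emerge. Include flies lacking CsChrimson, since disinhibition could reveal visual responses to the red light itself, and report any resulting ΔF/F as measured under picrotoxin, alongside the value in plain saline.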